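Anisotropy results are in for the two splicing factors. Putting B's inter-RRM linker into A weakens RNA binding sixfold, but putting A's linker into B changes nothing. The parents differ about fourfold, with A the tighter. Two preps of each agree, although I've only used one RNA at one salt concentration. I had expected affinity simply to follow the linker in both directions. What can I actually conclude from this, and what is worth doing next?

You can conclude that the swap's effect depends on its context. With these junctions and conditions, B's linker cannot fully replace A's, but A's linker is not sufficient to improve B. Such asymmetry is common, and sixfold is only about 1 kcal/mol.

My best guess is that A's linker contacts or positions A's RRMs in a way it cannot in B. Alternatively, B's linker may interfere in A through its length or charge.

First check that your probe is well below the tightest Kd, ideally tenfold, since ligand depletion can hide differences. Then put a length-matched glycine/serine linker into each parent. If A weakens and B doesn't, the replaced segment contributes something specific, which you can map with half-linker swaps or alanine blocks. If A stays tight, suspect B's linker or your junctions, and vary the length and boundaries.

Before cloning, read across your junctions. If the linker borders a charged motif whose length differs between parents, the swap may have altered that motif too. If it has, align the motifs at both ends, allowing an internal gap, and cut outside them even if the protein's length changes. Compare both versions to see whether the defect persists.

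I'd also measure the four existing proteins on a second RNA, ideally B's preferred site, because B may engage only one RRM on this one and so be indifferent to its linker. Testing its isolated RRMs would check that. If the linkers differ in charge, compare roughly 50, 150 and 300 mM salt, where a shrinking penalty at high salt would point to electrostatics.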